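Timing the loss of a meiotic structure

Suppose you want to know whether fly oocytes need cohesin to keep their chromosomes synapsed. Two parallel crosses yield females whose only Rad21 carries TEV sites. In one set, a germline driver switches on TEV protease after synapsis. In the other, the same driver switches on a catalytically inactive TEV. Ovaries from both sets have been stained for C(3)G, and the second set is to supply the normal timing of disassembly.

Most people would begin by comparing the two induced sets directly, and here they would be right.

An induced reference can mislead when it carries one cleavable and one wild-type allele together with working protease. Such females build vulnerable subunits into the structure and then lose them, which can give about half the full phenotype even though null/+ females are normal. Laboratories report mixed results on this, so anyone using that genotype should check it against uninduced sisters.

In this example, the reference protease cannot cut. No Rad21 is destroyed, and the target genotype matches that of the experimental females, so the baseline is sound.

Proceed by confirming that the synaptonemal complex assembled normally in both sets. Stage egg chambers by their size in equatorial sections, and record when C(3)G becomes nucleoplasmic, disregarding the dots that persist at centromeres. Score about 30 ovarioles per genotype and apply a Mann-Whitney test. Provided the routine toxicity and dosage controls are normal, earlier disassembly with active protease indicates that maintenance requires intact Rad21.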